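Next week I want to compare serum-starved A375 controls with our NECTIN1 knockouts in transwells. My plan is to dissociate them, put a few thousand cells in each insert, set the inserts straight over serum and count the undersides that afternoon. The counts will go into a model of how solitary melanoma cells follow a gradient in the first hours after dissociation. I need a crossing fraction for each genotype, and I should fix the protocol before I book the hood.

I should seed sparsely and start the gradient immediately, as planned.

NECTIN1 in A375 does give me a moment's pause. Starved controls migrate less than knockouts when they have settled densely, whereas sparse or freshly seeded controls migrate about as much as the knockouts. If I were asking whether adhesion between neighbours restrains migration, my plan could give a false negative. For that question I would seed 40,000 cells per 6.5 mm insert and wait 12 hours without serum, IGF1 or insulin.

But the model describes solitary cells just after dissociation. A crowded layer that has rested overnight would give me numbers for the wrong state, whatever the reason that settling changes migration.

These are my steps.

1. I will starve both genotypes for the same length of time and harvest them identically.
2. I will check that both suspensions consist of viable single cells, then count them carefully, since the input is my denominator.
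3. I will load 4,000 cells into each 6.5 mm insert with 8 µm pores, spreading them evenly.
4. I will place the inserts over medium with serum at once. Matching inserts will go over serum-free medium to show how many cells cross without attractant.
5. After 6 hours I will wipe the upper faces, fix and stain the membranes, and count the undersides with the labels hidden.
6. I will divide the number that crossed by the number loaded, and repeat with independent cultures on other days.

I expect similar fractions for the two genotypes, which would be a perfectly usable input for the model. If a reproducible difference appears, it also stands for these conditions. Either way, I will describe the result as migration of dissociated single cells towards serum. I am booking the hood for the same-day assay.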